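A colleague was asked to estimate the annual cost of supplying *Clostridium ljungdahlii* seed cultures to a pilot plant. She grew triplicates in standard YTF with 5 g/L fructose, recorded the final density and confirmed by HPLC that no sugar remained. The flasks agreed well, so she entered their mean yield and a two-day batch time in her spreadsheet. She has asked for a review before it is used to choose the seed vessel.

Repeat the culture with 20 µM added iron(II), alongside the present recipe, before choosing a vessel. That takes 8 mg/L ammonium iron(II) sulfate hexahydrate. Plain YTF leaves this organism short of iron, and you should expect it to cost about two-fifths of the biomass and double the batch time. Together, these could understate output per cultivation hour roughly threefold.

Her checks cannot reveal this. Iron-starved cells still finish their sugar, and replicates share the same shortage. The accompanying fall in pH makes a tempting explanation for slow growth, but proves nothing.

She can obtain sound inputs as follows.

1. Record CO₂ transfer rate, or sample fructose and OD often. A rate that climbs exponentially and then collapses marks carbon exhaustion. A long plateau with fructose left points to another limit.
2. Run a fructose-free flask without sugar carryover. Any early peak it shares with the others comes from complex ingredients.
3. Double yeast extract, tryptone and both. A postponed plateau suggests that they carry the scarce nutrient.
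4. From one preculture, test candidate nutrients singly, including different iron salts at equal iron concentration to exclude the counter-ion. Turn to pH and product inhibition if none helps.
5. Add 0, 5, 10 and 20 µM iron, and fit cumulative CO₂ at plateau onset as a + b × dose. Flasks without a plateau provide only lower bounds. Background iron is about a/b, and the supplement is (expected total CO₂ − a)/b, taking the total as about 56 mmol/L.
6. Verify that the rate now rises until fructose is gone, and put that culture's yield and duration in the spreadsheet.

The suggested dose rests on limited evidence, so she should check it with the plant's ingredient lots and sugar concentration. It does not cover a seed stage grown on gas.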